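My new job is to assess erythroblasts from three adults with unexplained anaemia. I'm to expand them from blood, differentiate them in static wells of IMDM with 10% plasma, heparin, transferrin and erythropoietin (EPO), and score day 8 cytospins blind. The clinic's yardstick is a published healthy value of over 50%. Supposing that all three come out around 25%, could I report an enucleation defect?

I'd be comparing my number with one obtained under someone else's conditions. Any performance measured in culture belongs jointly to the cells and their environment. If my environment is less favourable, every sample will fall short, and blind scoring will faithfully record the gap.

Here the gap would be called disease. Yet about 20–30% is what ordinary adult erythroblasts can give on day 8 in IMDM. I could send the clinic hunting for a defect that these people don't have. Nor could I declare them normal, with no healthy cells alongside.

The base itself can limit terminal differentiation, whether or not it contains 10% plasma. In human plasma-like medium (HPLM), day 8 enucleation exceeds 50% and cell numbers are higher. Only one laboratory's evidence supports this, nobody knows why it happens, and I can't assume that patients' cells respond alike.

So I'll look up the medium and day behind the yardstick, and add three healthy donors. Every sample gets divided between IMDM and HPLM, with identical density and feeds on days 3 and 6. All wells get 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, a sufficient set for HPLM. I'll suggest a defect only if the patients lag behind healthy cells grown beside them in the same base.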